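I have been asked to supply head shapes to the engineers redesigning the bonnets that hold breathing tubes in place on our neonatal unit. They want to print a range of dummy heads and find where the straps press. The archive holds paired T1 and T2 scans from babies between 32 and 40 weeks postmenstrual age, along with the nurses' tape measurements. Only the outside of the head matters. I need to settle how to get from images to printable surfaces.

A false bump would look like a pressure point, so local errors matter most. That argues against my first instinct, which was to feed both contrasts to FSL Betsurf. In newborns, adding T2 can make the 95th-percentile error two to three times larger, across all our bonnet sizes. Even with T1 alone, Betsurf can miss by a centimetre somewhere. Automatic thresholding tends to match that T1-only fit on average, with much smaller extremes.

After dropping cropped, blurred or swollen heads, I'll find the T1 cutoff that maximises w0 × w1 × (m0 − m1)², where w is the share of voxels and m their mean intensity on each side. I'll fill the mask in all three planes and keep its outermost voxel layer.

This advice rests on little data, so I'll trace a few heads per size and measure nearest-boundary distances both ways, for thresholding and for T1-only Betsurf. If the means are close, the smaller 95th percentile and maximum will decide. Before printing, I'll check the circumferences against the nurses' figures for a consistent offset.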